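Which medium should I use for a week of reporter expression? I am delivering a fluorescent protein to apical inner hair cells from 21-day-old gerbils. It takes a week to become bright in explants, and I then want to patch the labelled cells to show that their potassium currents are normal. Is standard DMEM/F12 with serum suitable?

Mature potassium currents depend on resting transducer current, which millimolar calcium largely shuts off. Your cells should remain recordable for eight days, but even unlabelled ones should lose fast BK current by about day 5 and regain immature I_K1, roughly 100 pA by day 8. You could wrongly blame the reporter.

Buffer free calcium to an endolymph-like 40 µM with roughly 2.2 mM HEDTA, and verify the concentration. This increases resting transduction and helps preserve BK. These timings rest on few cells, so include both fresh tissue and unlabelled explants cultured equally long.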